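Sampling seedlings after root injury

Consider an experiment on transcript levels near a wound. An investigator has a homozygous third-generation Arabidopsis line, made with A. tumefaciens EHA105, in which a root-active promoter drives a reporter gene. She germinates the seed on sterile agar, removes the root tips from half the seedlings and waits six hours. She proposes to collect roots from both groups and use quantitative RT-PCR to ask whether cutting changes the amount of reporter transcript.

Roots are the correct sample. The choice of organ needs extra care in transient assays, where expression depends on which tissues the bacteria transform. In young ice plant seedlings freshly infected with EHA105, for instance, cotyledons are harvested because roots show no GUS staining even when they bear the wound. The present seedlings inherited their transgene. Every root cell carries it, and the strain that made the line has no bearing on which organs received it.

The usual procedure therefore applies. Collect equivalent lengths of root from cut and uncut seedlings, trimming the control tips at harvest so that the tissues match. Prepare at least three independent pools per group, each within the capacity of the extraction column. Blot and freeze them immediately. Extract RNA, treat it with DNase and reverse transcribe equal amounts. Amplify the reporter and a reference transcript that is stable after wounding, including no-RT and no-template controls. Finally, normalise the reporter to the reference and compare the groups. A reproducible difference can be read as a response to cutting.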